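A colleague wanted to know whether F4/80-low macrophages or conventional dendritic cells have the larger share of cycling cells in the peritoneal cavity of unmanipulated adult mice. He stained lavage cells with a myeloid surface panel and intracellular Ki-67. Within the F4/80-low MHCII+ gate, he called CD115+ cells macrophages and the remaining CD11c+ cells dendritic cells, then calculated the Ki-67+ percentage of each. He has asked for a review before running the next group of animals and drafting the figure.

A figure drawn from these gates could credit macrophages with cell division that belongs to dendritic cells. The CD115+ CD11c+ subset contains both monocyte-derived macrophages and apparent dendritic cells, and he has put all of it on one side. If the misplaced cells cycle more than the macrophages, his macrophage percentage is too high. His dendritic cell percentage also omits part of that population. Adding CD64 would not repair this, and CD206 would do so only partly.

The next run should include RELMα. He should stain cold for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, then fix, permeabilize and stain for RELMα and Ki-67. Both need identically processed fluorescence-minus-one controls. He should confirm that his buffer gives a RELMα signal in CD115+ CD11c− cells and essentially none in Ly6C+ monocytes or CD115− dendritic cells.

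Starting from live CD45+ lineage-negative singlets, he should exclude F4/80-high macrophages and Ly6C+ MHCII− monocytes, then plot CD115 against CD11c for F4/80-low MHCII+ cells. **Macrophages are all CD115+ CD11c− cells plus the RELMα+ double positives. Dendritic cells are all CD115− CD11c+ cells, including CD11b− ones, plus the RELMα− double positives.** Ly6C+ events among those RELMα− cells should be treated as probably monocyte-derived, and double negatives reported separately.

For each mouse, he should then divide the Ki-67+ events in each rebuilt population by its total events. Sharing out Ki-67+ events by an average RELMα+ fraction would assume that both lineages cycle equally, which is the very question.

For the existing files, or if RELMα stains poorly, he can calculate the comparison with the double positives assigned wholly to each lineage in turn. This shows sensitivity to the assignment, but does not strictly bound the percentages.

The split is supported by small chimera experiments in resting mice, so the dendritic cell label remains an inference. Testing Flt3L or CCR2 dependence would strengthen any lineage claim.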